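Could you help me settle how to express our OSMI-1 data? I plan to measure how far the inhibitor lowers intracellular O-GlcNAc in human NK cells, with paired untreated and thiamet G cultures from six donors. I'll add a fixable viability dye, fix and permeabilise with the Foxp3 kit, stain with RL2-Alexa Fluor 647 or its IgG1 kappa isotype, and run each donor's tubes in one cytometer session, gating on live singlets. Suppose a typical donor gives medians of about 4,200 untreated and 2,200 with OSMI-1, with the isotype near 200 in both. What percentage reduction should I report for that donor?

An NK cell in the OSMI-1 culture adds O-GlcNAc more slowly while O-GlcNAcase continues removing it, so its level falls. At harvest, the cell is washed into inhibitor-free buffer and spends perhaps 20–40 minutes in spins and viability dye. As the drug leaves, its transferase can resume work. Could the cell recover before it is measured? Appreciable recovery would require rebuilding a sizeable share of the lost modification, which generally takes hours in warm, fed cells. A short wait in cold, glucose-free buffer should allow little change, and fixation then stops the enzymes. The cell should therefore still reflect its treatment.

Once permeabilised, the cell presents both its surface and its interior to RL2. Any surface binding that resisted treatment would make the intracellular reduction look smaller, and the isotype would not reveal it. However, about 360 of the 4,000 units above background would have to come from the surface to hide even five percentage points of reduction. RL2 recognises O-GlcNAc on proteins, which is overwhelmingly nuclear and cytoplasmic, whereas ordinary surface glycans are poor ligands. Surface binding is unlikely to matter here.

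In the cytometer, the cell also contributes autofluorescence and nonspecific antibody binding. The isotype estimates these at 200 in both conditions, so treatment has not evidently shifted the background. Even if the true background were twice that, the calculated reduction would move only to about 53%.

The figure to report for this donor is a 50% reduction in isotype-subtracted RL2 median fluorescence. The corrected values are 4,000 untreated and 2,000 with OSMI-1, giving 100 × (1 − 2,000/4,000). The uncorrected medians would give about 48%. The same calculation should be made within each donor before summarising all six, with the result described as a relative measure of intracellular O-GlcNAc.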